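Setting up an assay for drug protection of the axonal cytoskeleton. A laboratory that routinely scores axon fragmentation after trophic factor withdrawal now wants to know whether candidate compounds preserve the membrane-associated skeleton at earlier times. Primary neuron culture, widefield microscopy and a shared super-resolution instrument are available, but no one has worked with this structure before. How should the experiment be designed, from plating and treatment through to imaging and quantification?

I would measure βII-spectrin coverage by widefield and its 190 nm periodicity by super-resolution, and score them separately. Early NGF withdrawal can disorder spectrin without changing its intensity or coverage, so widefield alone could miss both damage and protection. Assuming you use NGF-dependent DRG neurons, I'd proceed as follows.

1. Plate embryonic explants or spot cultures on #1.5 glass coated with poly-D-lysine and laminin. Grow them for about a week with 50 ng/ml NGF and an antimitotic, keeping axons sparse.

2. Learn the stain on healthy cultures. Fix in warm 4% PFA with 4% sucrose for 15 minutes, permeabilize in 0.1% Triton, and block in 3% BSA. Use a C-terminal βII-spectrin antibody, such as BD clone 42, at 1:100 to 1:200 overnight, plus rabbit anti-βIII-tubulin. Proceed once rings appear reliably.

3. Run a pilot at 0, 1, 3, 6 and 12 hours after withdrawal with anti-NGF. Choose a time when periodicity has fallen but axons remain continuous.

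4. Add compounds at withdrawal, at three or four doses. Include vehicle with and without NGF, and each compound with NGF, since cytoskeletal drugs can disturb the lattice themselves. Jasplakinolide at 10 µM, for example, can preserve rings yet leave some stretches without spectrin. Keep sister wells for your usual fragmentation score.

5. For widefield, fix the exposure and distance from the cell bodies, and measure background-subtracted spectrin within a tubulin mask. Avoid normalizing to tubulin, which also changes. Calculate coverage as spectrin-positive centerline length divided by total tubulin centerline length, using one threshold set from background.

6. For super-resolution, use STED with STAR 635P for throughput, or STORM with Alexa 647 in fresh switching buffer. SIM works but is nearer its limit. Choose 20 to 30 single axons per condition in the tubulin channel, blind to treatment, keeping those with spectrin gaps. Sample from about 3 mm out to 40 µm before the tip. Proximal axons may be poorly periodic even when healthy, so confirm this zone in controls.

7. Calculate autocorrelation amplitude at 190 nm on straight 2 µm segments, and report the fraction that are periodic alongside coverage. Check whether including empty segments changes the conclusion, since dropping them overstates protection and including them confuses absence with disorder. Use at least three independent cultures, treating the culture as the replicate.

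Check intensity, coverage and periodicity in the pilot. If only periodicity moves, screen fewer compounds directly by super-resolution. Latrunculin A, at around 10 to 20 µM for an hour, is a useful disruption control, although mature axons can be fairly resistant.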